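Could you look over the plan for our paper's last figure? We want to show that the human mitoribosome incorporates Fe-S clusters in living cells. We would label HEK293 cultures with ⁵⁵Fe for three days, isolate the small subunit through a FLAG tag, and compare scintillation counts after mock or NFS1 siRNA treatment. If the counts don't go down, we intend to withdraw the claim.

Don't withdraw it on that basis. Losing a core assembly factor such as NFS1 loads cells with iron, and pull-down counts may rise despite genuine clusters. This varies between labs, so count lysate and resin, including tag-only controls, with and without confirmed knockdown. Accept a drop if background and complex recovery are steady. If extra iron could be concealing one, co-deplete the cluster ligands mS25 and bS18m instead. Verify that cellular ⁵⁵Fe stays similar, and if bait counts approach background, use that figure to show that the iron belongs to the particle.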